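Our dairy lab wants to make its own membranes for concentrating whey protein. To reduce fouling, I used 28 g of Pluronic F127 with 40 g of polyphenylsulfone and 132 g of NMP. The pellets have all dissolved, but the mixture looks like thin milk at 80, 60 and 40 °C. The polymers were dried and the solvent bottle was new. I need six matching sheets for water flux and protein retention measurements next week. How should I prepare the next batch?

Keep the recipe, and put the batch through a freezer after its last heated step.

You have 20 wt.% polyphenylsulfone and 14 wt.% F127, whereas only about 10 wt.% additive is miscible at 25 °C. Heating makes the miscibility worse. Your mixture is two-phase from 20 °C up to NMP's boiling point, near 200 °C, so neither further drying nor another warm hold will help. Chilling and returning to room temperature homogenizes it, and it then separates slowly enough for you to cast.

1. Dissolve both polymers with vigorous stirring for about 5 hours at 120 °C.
2. Close the flask and degas for about 12 hours at 60 °C.
3. Bring it to room temperature, expecting it to look milky, and gently stir any layers together. Fill a few small vials and seal everything.
4. Put the flask and vials at about −16 °C. Keep the batch even if it sets to a gel. There is no established hold time, so leave the flask overnight and withdraw vials at intervals to learn how little is enough.
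5. Let the unopened flask recover to 20–25 °C on the bench, allowing a few hours. The seal keeps condensation out. Do not hurry this with warm water.
6. Check for a transparent, smoothly flowing liquid with no layers or gel pieces. If haze persists, try a longer chill before reformulating.
7. Cast all six sheets promptly with the plate and blade at room temperature. The solution is metastable, and warming it to thin it or release bubbles risks separation. Watch a treated vial for clouding to learn your working time.
8. Coagulate every sheet in water at the same temperature and wash thoroughly. Start at 25 °C, because hotter baths tend to trade retention for flux at this loading.

The evidence is limited and mostly visual, so confirm with your vials that your polymer grades respond this way.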